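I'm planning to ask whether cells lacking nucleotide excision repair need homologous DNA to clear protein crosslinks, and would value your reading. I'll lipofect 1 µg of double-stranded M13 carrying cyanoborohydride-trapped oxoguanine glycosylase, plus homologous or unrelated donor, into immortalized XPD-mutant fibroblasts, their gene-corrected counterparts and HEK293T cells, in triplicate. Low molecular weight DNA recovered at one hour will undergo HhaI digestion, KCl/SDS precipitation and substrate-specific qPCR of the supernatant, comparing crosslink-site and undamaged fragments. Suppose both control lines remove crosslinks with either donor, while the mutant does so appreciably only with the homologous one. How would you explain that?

Let's start with what we measure. KCl/SDS precipitates protein-bound DNA, so the crosslink-site fragment enters the supernatant when it loses its protein. The undamaged fragment corrects for recovery, and the unrelated donor matches the extra DNA in the transfection.

What else differs between the two donors? Only the homologous one could be mistaken for repaired substrate, and that error would not cancel. However, our qPCR is substrate-specific, so the donor would have to defeat that specificity enough to supply much of the signal. That is unlikely with validated primers, and mixing substrate and donor without cells would confirm it.

We might also wonder whether one XPD mutant represents loss of excision repair, since XPD belongs to TFIIH and also supports transcription. The corrected line ties the defect to XPD, and the mutant's success with homologous donor argues against poor uptake or general sickness. A separate XPD function would have to abolish donor-independent removal selectively, which is much less likely than loss of its established, essential role in excision. An XPA-deficient line would extend the finding, but we can interpret this result without it.

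We would explain the pattern by two overlapping routes. Control cells remove the crosslink through nucleotide excision repair, which needs no donor. The mutant has lost that route and relies on a homology-dependent one, most likely homologous recombination. So these cells do need homologous DNA for appreciable clearance within the hour. The assay shows protein removal without establishing accurate sequence restoration, and RAD51 depletion would test the recombination assignment.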